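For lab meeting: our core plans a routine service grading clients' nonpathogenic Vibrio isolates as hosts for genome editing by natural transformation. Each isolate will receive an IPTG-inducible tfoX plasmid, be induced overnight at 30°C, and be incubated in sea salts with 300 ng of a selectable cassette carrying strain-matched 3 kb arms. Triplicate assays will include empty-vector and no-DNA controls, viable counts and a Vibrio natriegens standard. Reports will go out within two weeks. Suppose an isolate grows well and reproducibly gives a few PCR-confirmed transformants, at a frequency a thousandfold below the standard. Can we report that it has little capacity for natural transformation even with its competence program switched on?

Let's start with what the design settles. Good growth and viable counts argue against cell death, strain-matched 3 kb arms remove sequence divergence as an obstacle, and PCR with the no-DNA control excludes spontaneous resistance. We can trust the low frequency. To call it low capacity with competence switched on, we also need IPTG to have produced TfoX, and TfoX to have activated the whole program.

Expression from one plasmid can vary among isolates, and our V. natriegens standard says nothing about induction in the client's cells. But suppose TfoX is abundant. In well-characterized vibrios, competence also depends on quorum sensing. The HapR/LuxR regulator works with TfoX to turn on qstR, which is needed for full expression of uptake genes such as comEA and comEC. The same pathway represses the extracellular nuclease Dns.

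Now we can picture an isolate with weak or defective quorum sensing, which is hardly exotic among wild vibrios. It grows well and makes TfoX, but expresses little of some essential uptake proteins and keeps secreting a nuclease that destroys our 300 ng of cassette. A few cells still transform, reproducibly, and may even exceed the empty-vector control. Every control behaves, yet the machinery is intact and was only partly switched on. With QstR supplied or the nuclease removed, that isolate might be a very useful editing host.

We don't know how often this will occur among client strains, but our assay gives the same result for that isolate as for one with poor machinery. Resolving every case would strain a two-week service, whereas narrowing the claim costs nothing.

So the proposed wording carries a substantial risk of making clients discard good hosts. We should report “transformable, at about a thousandth of the standard under our tfoX protocol; full competence induction not verified,” and offer a retest with tfoX and qstR coexpressed before anyone rejects a valued isolate.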